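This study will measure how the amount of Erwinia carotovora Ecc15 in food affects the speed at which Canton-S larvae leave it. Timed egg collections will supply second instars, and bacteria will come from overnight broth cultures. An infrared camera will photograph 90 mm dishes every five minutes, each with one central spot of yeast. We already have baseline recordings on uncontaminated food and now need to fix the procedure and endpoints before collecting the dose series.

Substrate. All dose comparisons will use LB agar, made with 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar per liter. This is the most consequential choice in the design. On plain agar or agarose, even heavily contaminated food retains essentially all larvae, so the dose curve could be misleadingly flat. Stationary Ecc15 seems to require nutrients beyond those available in yeast paste before it produces aversive cues, although the cues themselves are unidentified.

Food. Cells will be suspended in PBS at OD600 values of 25, 50, 100 and 200. We will fold 100 µL of each into 0.5 g of baker's yeast, taken as 500 µL. Nominal density is OD × suspension volume ÷ yeast volume, giving 5, 10, 20 and 40.

Rest. Every 100 µL spot will spend 30 minutes on its plate at room temperature before larvae are added. Time in the mixing tube will not count. This interval is known to work but is not a demonstrated threshold.

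Recording. At least 40 rinsed larvae per dish will be imaged in darkness for no less than 150 minutes. Each condition will have three dishes in each of three independent experiments.

Controls. Uncontaminated yeast, heat-killed Ecc15 and harmless E. coli will be placed on LB, with bacterial densities matched, and should all retain larvae. The highest live dose will also be placed on agarose to check substrate dependence.

Endpoints. We will plot the fraction off the food against time and compare doses at 150 minutes, keeping dishes grouped by experiment. We expect densities of 20–40 to act quickly, with most larvae gone at the top dose, and 5–10 to act more slowly.

Failed runs. If the top dose produces no departure, we will verify the medium and the rest period before interpreting behavior. Neither viable counts nor agreement between dishes will be accepted as evidence that the cue was present.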